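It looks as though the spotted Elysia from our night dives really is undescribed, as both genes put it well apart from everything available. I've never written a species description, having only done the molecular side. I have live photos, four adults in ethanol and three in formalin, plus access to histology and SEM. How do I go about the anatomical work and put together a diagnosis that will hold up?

Start by tabulating characters for similar named Elysia, including synonyms, because an unsequenced species may still have a name.

Describe colour, rhinophores, parapodia, pericardium and dorsal vessels from photos and specimens. Reserve your best ethanol adult as holotype, sequencing a small clip. Digest two or three other ethanol animals' buccal masses in proteinase K for SEM, recording tooth counts, length and shape. Score denticles tooth by tooth along both limbs, since one radula can carry both smooth and denticulate teeth. Dissect one formalin animal for reproductive anatomy, especially any penial stylet, serially section another at 5 to 7 µm, and keep the third intact. Practise on a common species first.

Base the diagnosis on consistent characters separating yours from each lookalike, without relying on smooth versus finely denticulate edges alone, and have a sacoglossan taxonomist review it. Obtain museum numbers for the types and register the paper in ZooBank before publication.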